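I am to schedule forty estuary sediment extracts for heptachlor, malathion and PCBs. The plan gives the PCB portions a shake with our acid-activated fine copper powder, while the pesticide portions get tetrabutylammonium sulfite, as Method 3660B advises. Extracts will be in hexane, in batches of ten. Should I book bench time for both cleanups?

A whole second procedure hangs on an inherited warning, so I should ask what that warning was based on. Such rules mislead when the new case differs in a property that drives the outcome. Coarse, activated, well-rinsed copper granules are an example: they spare over 80% of these pesticides in solvent, probably through having less surface, and the warning overstates their danger.

Our copper, however, is fine powder, exactly the material that the warning describes. I have no grounds for discounting it, and merging the portions would risk real pesticide losses. I'll book both cleanups for each of the four batches, keep the pesticide portions away from the powder, and run our normal quality controls.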